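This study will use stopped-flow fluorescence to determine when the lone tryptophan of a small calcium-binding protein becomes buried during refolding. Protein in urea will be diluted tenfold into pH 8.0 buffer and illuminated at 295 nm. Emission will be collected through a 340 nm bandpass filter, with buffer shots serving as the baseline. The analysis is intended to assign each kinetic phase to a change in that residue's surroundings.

No phase will be assigned until a variant lacking tryptophan has been run with identical concentration, buffers and detector settings. Folding can lower a tyrosine's pKa enough to ionize it at pH 8. The resulting tyrosinate absorbs at 295 nm and emits at 340-345 nm, so it would pass our filter and survive baseline correction. If the variant's signal is negligible throughout, we will attribute the traces to tryptophan. Otherwise, we will repeat them with 7-azatryptophan at the site, using 310 nm excitation and a 380 nm filter, provided labelled protein folds normally and unlabelled protein stays dark.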